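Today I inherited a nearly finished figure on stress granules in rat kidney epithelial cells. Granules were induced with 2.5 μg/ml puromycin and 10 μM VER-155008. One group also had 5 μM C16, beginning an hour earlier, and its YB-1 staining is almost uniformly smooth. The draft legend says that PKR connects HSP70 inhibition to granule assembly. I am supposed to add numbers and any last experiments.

Images like these can arise when a drug sends nuclear RNA-binding proteins into the cytoplasm, where they may soak up the mRNA leaving polysomes. C16 moves HuR and TIA-1 this way, as does actinomycin D. At this exposure it can even block granules induced by arsenite, an HRI stress, without diminishing eIF2α phosphorylation. I therefore cannot infer a pathway from the inhibitor's label.

The panel I most need is HuR, with and without C16, before and after stress. I will compute mean nuclear over mean cytoplasmic intensity cell by cell, taking a drop from vehicle as relocation. Against that I will plot endogenous YB-1 signal, meaning total granule area × (mean granule intensity − surrounding cytoplasmic intensity), for several doses and preincubations.

I will also blot phospho-eIF2α and wash out C16 with both stressors still present. If nuclear HuR and granules reappear together in about an hour, that fits relocation, though it remains a correlation. PKR stays out of the legend unless a knockdown supports it.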